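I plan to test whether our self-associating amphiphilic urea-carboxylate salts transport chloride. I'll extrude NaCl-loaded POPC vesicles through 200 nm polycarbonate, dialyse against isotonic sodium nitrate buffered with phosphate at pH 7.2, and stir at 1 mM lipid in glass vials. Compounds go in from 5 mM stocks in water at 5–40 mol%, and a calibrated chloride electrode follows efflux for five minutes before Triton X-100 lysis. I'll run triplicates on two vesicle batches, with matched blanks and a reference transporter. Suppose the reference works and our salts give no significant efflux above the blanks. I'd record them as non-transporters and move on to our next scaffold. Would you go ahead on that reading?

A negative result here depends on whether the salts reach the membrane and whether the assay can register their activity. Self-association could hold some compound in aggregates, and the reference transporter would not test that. Would assemblies formed at 5 mM in water come apart within a five-minute run? Dilution to 50–400 µM might disperse loose ones, but those held by urea–carboxylate hydrogen bonds and buried hydrophobic groups could persist, and a higher dose might only add more of them. Every replicate uses water stocks, so poor delivery would give the same reproducible flat trace as true inactivity.

Do not record them as non-transporters yet. Retest from 5 mM stocks in neat DMSO, where large aggregates are less likely, added directly to the same vesicle batch. Start at 10 mol%, about 2% DMSO, and go higher as far as matched solvent blanks remain leak-free. Aqueous stocks work in some assays, so the solvent effect needs checking in yours. Move on if both routes stay flat, reporting stock solvent and concentration.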